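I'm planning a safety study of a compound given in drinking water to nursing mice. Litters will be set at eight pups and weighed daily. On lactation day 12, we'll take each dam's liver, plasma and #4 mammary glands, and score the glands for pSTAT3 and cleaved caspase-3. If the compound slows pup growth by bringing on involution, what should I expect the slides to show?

They could show involution, or they could look reassuringly normal. Your litter weights integrate milk from five pairs of glands, whereas your slides describe one pair. Whenever several sources feed a total and can falter separately, the total can drop while the source you inspect carries on. The error runs toward missing damage.

Your compound will circulate to every gland, but shared exposure doesn't guarantee a shared response. If it mainly affected the chest glands, you would see light pups beside healthy sections, and might blame drug in the milk while clearing the mammary tissue.

In mice, the thoracic #3 glands can involute prematurely while the same dam's #4 glands have normal involution markers. The reason is unknown, and the evidence comes from a single mutant line, so whether a drug does this is something you'll have to check.

Make #3 and #4 both primary samples. Photograph all five pairs in place, note which teats are being suckled, and weigh the two positions separately. At each, fix one side and freeze the other. Add alveolar abundance and pSTAT5 to your scoring, and compare treated with control dams position by position. Call it involution wherever alveolar loss comes with raised pSTAT3, more cell death and reduced pSTAT5, even if the other position is unremarkable.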